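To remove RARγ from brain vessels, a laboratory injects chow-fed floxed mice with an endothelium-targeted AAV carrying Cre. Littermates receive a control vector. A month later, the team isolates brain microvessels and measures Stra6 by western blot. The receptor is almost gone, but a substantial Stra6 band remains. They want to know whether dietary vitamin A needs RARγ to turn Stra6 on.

**1. Why might the band mislead them?**

Chow induced Stra6 before Cre arrived. Expression can linger for weeks, imitating receptor independence.

**2. What should they change?**

They should withhold vitamin A from late gestation, inject the vectors, confirm receptor loss, and only then refeed for a week, leaving some of each group depleted. Timing with AAV is unestablished, so they must check that depleted bands are faint and refed controls recover.

**3. What should they calculate?**

Each group's induction is its refed minus depleted signal. Dependence equals 1 − (Cre induction / control induction).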